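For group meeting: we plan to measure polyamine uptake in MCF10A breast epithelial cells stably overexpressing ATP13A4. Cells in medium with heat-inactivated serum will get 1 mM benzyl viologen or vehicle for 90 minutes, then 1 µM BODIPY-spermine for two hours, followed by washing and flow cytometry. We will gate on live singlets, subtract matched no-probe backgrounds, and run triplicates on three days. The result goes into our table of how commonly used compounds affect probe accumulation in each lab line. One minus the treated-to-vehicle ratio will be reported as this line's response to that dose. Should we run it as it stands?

What does the number claim? It describes how one dose changes probe accumulation in one line. It doesn't assign the change to ATP13A4. So I need to ask whether fluorescence will track accumulation fairly.

Could benzyl viologen simply quench BODIPY? Viologens accept electrons, so that is chemically possible. But the excited state lasts about five nanoseconds. Even diffusion-limited collisions at 1 mM would cost only about 5% of the signal. Washing removes the outside compound before measurement. A large artefact would need strong association or concentration alongside the probe, and nothing here points to that.

Could the thousandfold excess of a dication compete with the probe for uptake? Yes, it could. That would be a real reduction in accumulation, which is what the table records. The same goes for effects on endogenous transporters.

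What about toxicity? Benzyl viologen can redox cycle, and total exposure is at most three and a half hours. Some stress is plausible. The live gate removes leaky cells, and altered uptake in stressed survivors still belongs to the response at that dose.

Could serum destroy the probe? Serum amine oxidase can attack polyamines, and heat inactivation may not remove all activity. But 1 µM probe can yield only micromolar products, and both arms share the same serum. I see little reason for that to dominate the ratio.

Is the background handled? Redox stress can shift cellular autofluorescence, but matched no-probe samples subtract it. Two hours with a bright probe should put the vehicle signal well above that floor. Three separate days will show how repeatable the ratio is.

I find no risk large enough to change the design, and I am reasonably confident it measures what you intend to report. Run it as it stands.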